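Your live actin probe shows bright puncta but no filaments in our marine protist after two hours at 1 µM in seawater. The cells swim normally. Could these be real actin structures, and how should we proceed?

They could be real, but my first suspicion is probe trapped in food vacuoles or other acidic compartments. Genuine actin patches come next, since many protists have few resolvable cables, followed by dye aggregates. Normal swimming is reassuring about toxicity, but cilia and flagella run on microtubules, so it says little about actin.

Start with a z-stack and a short movie alongside transmitted light, adding about 50 nM LysoTracker in a separate colour. Round spots that overlap with it or circulate with vacuoles suggest trapping. Spots at the cortex or feeding apparatus, especially ones that appear and disappear, favour actin. At the same settings, image unstained cells to exclude autofluorescence from plastids or prey, and probe in cell-free seawater to reveal aggregates.

The most useful independent check is phalloidin on cells that haven't seen the probe, because the two may compete. Fix for 15 minutes in 4% formaldehyde in buffered seawater, permeabilise with 0.1% Triton X-100 for five minutes, and stain. Similar puncta support real structures, while cables or a continuous cortex mean the live probe is missing them. You can also pretreat with 5 to 10 µM latrunculin B for 30 minutes and keep it present during labelling, alongside a DMSO control. Loss of puncta supports actin, but some protist actins respond poorly to both latrunculin and phalloidin, so negative results are inconclusive.

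If it's trapping, wash away prey and try 100 to 250 nM, looking at 15, 30 and 60 minutes. If the cytoplasm stays dark, try 10 µM verapamil to reduce efflux, checking that swimming is unaffected. For aggregates, dilute fresh stock into filtered seawater with rapid mixing and spin the solution before use. A mammalian cell line will confirm that the stock works.

If two rounds bring no improvement, switch to fixed cells with phalloidin or an actin antibody validated in a related organism. Should the puncta pass these checks, keep the lowest dose that shows them and start measuring.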